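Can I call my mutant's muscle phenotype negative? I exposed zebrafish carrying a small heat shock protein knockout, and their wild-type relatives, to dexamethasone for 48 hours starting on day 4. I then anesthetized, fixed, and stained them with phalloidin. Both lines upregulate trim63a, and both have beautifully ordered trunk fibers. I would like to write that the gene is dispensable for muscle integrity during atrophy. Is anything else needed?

That sentence could declare a fragile mutant healthy. Steroid-weakened fibers can remain in place, likely because larvae move too little to pull them loose.

Repeat the exposure, and finish with 60 minutes in medium at 39 °C to stimulate swimming. Leave out anesthetic until the hour is over, then note deaths, anesthetize, and fix promptly. For both lines, include heated vehicle controls and a complete set left at 28.5 °C. Do not warm the fish before dosing, as that can protect them.

On coded images, count fibers that have curled back from somite boundaries and left gaps. Sort larvae into classes of 0, 1–6, and 7 or more, then use a chi-square test, or an exact test if counts are sparse.

The evidence for these settings is narrow, so adjust the duration until treated wild types are mildly affected and vehicle fish are almost undamaged. Check that both lines swim similarly. Heat also stresses proteins directly, which matters especially for your gene: tearing in heated knockouts given only vehicle indicates fragility independent of dexamethasone.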